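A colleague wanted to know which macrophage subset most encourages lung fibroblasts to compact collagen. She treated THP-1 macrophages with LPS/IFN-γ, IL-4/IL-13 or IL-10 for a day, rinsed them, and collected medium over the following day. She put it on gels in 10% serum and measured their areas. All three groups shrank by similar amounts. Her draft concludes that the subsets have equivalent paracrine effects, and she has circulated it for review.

The conclusion is premature. Rinsing removed agents that can alter compaction themselves, but probably also removed the brief M1 surge of TNF-α, IL-1β and IL-18. That pushes the groups towards looking alike. She needs to test the first day's secretions separately from the agents, as follows.

1. Harvest at the end of the 24-hour polarisation, centrifuge, and store at −80°C. Refeed without agents and harvest again at 48 hours.
2. In both harvests from at least three independent batches, quantify TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. Consider IL-6 too.
3. If the distinguishing cytokines remain after rinsing, the later harvest may do. Otherwise, build one recombinant cocktail per subset in fresh medium, matching the mean first-day concentrations and omitting the agents.
4. Incubate each set of agents in cell-free medium for 24 hours to allow for decay.
5. Give polymerised gels one of five treatments: plain medium, first-day medium, aged agents, cocktail, or cocktail with aged agents.
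6. Hold serum constant within comparisons, and try the cocktails at 2.5% and 10%. Favour 2.5%, since high serum drives compaction and can hide effects.
7. Photograph at the start and at 24, 48 and 72 hours, since differences may emerge late. Percentage compaction is 100 × (1 − area/initial area).

The decisive check is whether cocktail with agents approximates first-day medium. Disagreement points to missing ingredients or incorrect active doses. Agreement lets her estimate paracrine differences from the cocktails alone. Setting first-day medium against agents alone will also show whether carryover could account for its activity.

Support for this approach is limited to THP-1 cells with dermal fibroblasts, so these controls must establish it for lung cells. Her revised claim should cover only the included factors, because cocktails lack vesicles, lipids, unmeasured proteins and two-way signalling.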